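Someone fitting an energy curve to simulation data would naturally assume that the measured sampling error is all the noise there is. Yet the model's own imperfections add scatter too. Denied any allowance for them, the fit makes its curve wrinkle to follow the points, and the energies suffer.

An error in a locked setting has thus emerged in another part of the answer, where it resembles a finding.

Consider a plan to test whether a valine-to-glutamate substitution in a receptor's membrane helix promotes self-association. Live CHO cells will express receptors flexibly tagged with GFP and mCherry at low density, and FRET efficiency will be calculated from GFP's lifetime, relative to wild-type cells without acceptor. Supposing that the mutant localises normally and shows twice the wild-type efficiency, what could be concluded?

The locked setting is now the lifetime without acceptor, and extra FRET could be the equivalent of the wrinkles. Imagine that both receptors transfer 10% of their energy, but start from 2.40 and 2.13 ns. The mutant would fall to about 1.92 ns, which reads as 20% against the wild-type baseline. The doubling would owe nothing to association.

That example is hypothetical, but a substitution remote from a flexible tag can move its baseline as much as FRET does, in a receptor that otherwise behaves normally. The cause is unknown, so the direction cannot be forecast for a new mutant. Before claiming tighter association, measure the mutant's own donor-only cells in the same session and compartment, and recalculate with amplitude-weighted lifetimes. A real increase in FRET should survive. If the baselines differ beyond replicate scatter, verify the construct and record its emission spectrum, since a spectral shift would mean revisiting crosstalk, detection corrections and the Förster radius.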